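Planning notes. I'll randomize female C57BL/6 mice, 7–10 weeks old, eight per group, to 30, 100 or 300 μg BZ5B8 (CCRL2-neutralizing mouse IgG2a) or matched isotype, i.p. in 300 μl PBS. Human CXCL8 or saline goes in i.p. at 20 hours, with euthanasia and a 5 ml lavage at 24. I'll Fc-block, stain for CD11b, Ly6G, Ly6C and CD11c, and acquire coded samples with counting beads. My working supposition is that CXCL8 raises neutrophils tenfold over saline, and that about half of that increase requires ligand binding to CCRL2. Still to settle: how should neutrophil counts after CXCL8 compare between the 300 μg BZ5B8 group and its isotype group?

Taking the saline count as one unit, CXCL8 gives ten units, an increase of nine. If half of that increase requires ligand binding to CCRL2, complete blockade removes 4.5 units and leaves 5.5.

That calculation requires enough antibody to be present between 20 and 24 hours, so poor absorption or rapid clearance could hide the effect. However, mouse IgG2a is absorbed well from the peritoneum within hours and normally persists for days. A 300 μg dose is roughly 15 mg/kg, or 2 nmol, which gives several hundred nanomolar when spread through a few millilitres of plasma and interstitial fluid. Even a tenfold loss through target binding would leave tens of nanomolar, enough for a typical neutralizing antibody. Inadequate exposure is therefore unlikely, and similar inhibition at 100 and 300 μg would support saturation.

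IgG2a can also engage Fc receptors and complement, so it could lower counts by removing CCRL2-bearing neutrophils, an effect the isotype would not reproduce. To rival the predicted reduction, this would have to remove a large share of the recruitable pool. Resting neutrophils carry little CCRL2 and remain unstimulated for most of the exposure, making that unlikely. A blood neutrophil count at euthanasia would address it if the reduction proved unexpectedly large.

On the stated supposition, the 300 μg BZ5B8 group should have about 55% as many lavage neutrophils as its isotype group after CXCL8. That is a reduction of roughly 45%, from ten times to about 5.5 times the saline count.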